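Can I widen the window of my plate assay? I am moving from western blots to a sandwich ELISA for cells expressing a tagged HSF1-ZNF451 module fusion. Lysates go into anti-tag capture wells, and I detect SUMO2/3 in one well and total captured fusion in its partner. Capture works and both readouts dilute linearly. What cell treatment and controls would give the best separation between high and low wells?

The usual first move is to boost the high wells with MG132, but start with untreated cells. Proteasome inhibition can weaken modification by the fused module, most likely by locking SUMO2/3 into other conjugates. That happens before lysis, so an ELISA inherits the problem just as a blot does.

For high wells, express the intact fusion for 24 to 48 hours. For low wells, disable both SUMO-interacting motifs, since residual activity from a single mutant can raise your floor. Confirm specificity by treating cells with 5 µM ML792 for four hours.

Put 20 mM N-ethylmaleimide in the cold lysis buffer. Subtract blanks, divide each SUMO2/3 reading by its paired total-fusion reading, and normalize to the same ratio for noncleavable HSF1-SUMO2. Treat this as an approximate modified fraction, because several SUMOs on one molecule push it upward.

The MG132 decrease has not been established for HSF1 fusions, and reports from different labs conflict. Run drug and vehicle columns on your pilot plate, and adopt the drug only if the signal really rises.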